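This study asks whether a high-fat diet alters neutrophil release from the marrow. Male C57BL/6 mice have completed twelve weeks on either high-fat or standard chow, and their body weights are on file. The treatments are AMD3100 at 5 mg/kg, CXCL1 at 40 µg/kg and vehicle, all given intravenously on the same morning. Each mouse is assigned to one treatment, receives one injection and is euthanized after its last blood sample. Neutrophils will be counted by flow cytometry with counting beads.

These doses of AMD3100 and intravenous CXCL1 can be rapidly fatal when they enter the same mouse simultaneously, which is why combination protocols give AMD3100 20 minutes ahead. Support for that hazard is limited and varies among laboratories, so anyone combining the agents should check their schedule in a few closely watched animals. Here each mouse receives a single treatment. The agents never meet, and ordinary single-injection dosing will go ahead.

1. Randomize mice to treatment within each diet, and balance the injection order across groups, because blood neutrophil numbers change with the time of day.
2. Draw a small baseline sample from every mouse.
3. Give the assigned injection, record it as time zero, and carry out routine welfare observations under the approved humane endpoints.
4. Draw small samples at one, two and three hours, keeping within the permitted total blood volume.
5. Begin with the same sample dilution for both active treatments. CXCL1 should raise counts to around 8 times baseline in normal mice, and AMD3100 should do something broadly similar.
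6. Convert bead-normalized events to neutrophils per microliter of blood, with the analyst blinded to group.
7. Calculate fold mobilization as the absolute count at each time divided by the same mouse's baseline count.
8. Model log counts using diet, treatment, time and their interactions, accounting for cage and for repeated samples from each mouse. For each agent, estimate how the rise relative to vehicle differs between diets, with a confidence interval.
9. Present absolute counts beside fold changes. Diet may shift the baseline, and a lower starting count makes the same final count look like a stronger response.

A smaller rise in the high-fat group will be read as reduced mobilization into blood by that agent over the sampled period, provided that the absolute counts support it.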